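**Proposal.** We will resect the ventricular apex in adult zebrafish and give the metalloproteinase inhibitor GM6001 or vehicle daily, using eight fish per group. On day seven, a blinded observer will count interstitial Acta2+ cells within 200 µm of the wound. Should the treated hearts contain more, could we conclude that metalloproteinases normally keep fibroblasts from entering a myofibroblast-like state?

**Review.** Your inference asks one protein to establish both a cell's lineage and its state, in a species other than those where that reading was validated. Such proteins often turn up in populations that the original work never examined, and their behaviour is then credited to the expected cell. Mouse geneticists meet this with Aldh1l1-CreERT2, an "astrocyte" deletion tool that also reaches the Schwann cells of tongue nerves.

Your Acta2 reading comes from mammals. I expect the increase you describe, but the additional cells in this model lack a col1a2 fibroblast reporter. They might be endocardial, though that is unproven. You would be claiming a change in fibroblasts from a count of something else. Conversely, low vehicle counts would conceal real activation, because fibroblasts there induce postnb and fn1a/b without detectably inducing acta2.

Please drop Acta2 as the activation measure, and delete "myofibroblast-like", which still implies the identity. Use a col1a2 or tcf21 reporter with the endothelial marker fli1a, and add uninjured hearts and a day-three sample. Excluding vessel-associated cells, score roughly 650 cells per heart and divide reporter-positive Acta2+ cells by all Acta2+ cells. Expect nearly zero. Base any claim about activation on fibroblast numbers and on postnb and fn1a/b within those cells.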